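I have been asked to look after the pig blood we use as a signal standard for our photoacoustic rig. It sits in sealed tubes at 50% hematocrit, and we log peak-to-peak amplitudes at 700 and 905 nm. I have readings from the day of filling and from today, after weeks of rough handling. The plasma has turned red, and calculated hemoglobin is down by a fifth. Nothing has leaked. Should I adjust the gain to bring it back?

Not yet. Conserved hemoglobin doesn't guarantee constant near-infrared amplitude. In concentrated blood, apparent hemoglobin falls roughly in proportion to the fraction of cells lysed, so it follows intact-cell hematocrit. Raising the gain could hide real damage.

I'll normalize both days' amplitudes for fluence and gain, unmix them, and sum deoxyhemoglobin and oxyhemoglobin to get T today and T0 at filling. Lysed fraction is approximately 1 − T/T0, here about 20%. The evidence is thin and pig cells may differ, so I'll check against spun hematocrit and known mixtures of blood and lysate.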